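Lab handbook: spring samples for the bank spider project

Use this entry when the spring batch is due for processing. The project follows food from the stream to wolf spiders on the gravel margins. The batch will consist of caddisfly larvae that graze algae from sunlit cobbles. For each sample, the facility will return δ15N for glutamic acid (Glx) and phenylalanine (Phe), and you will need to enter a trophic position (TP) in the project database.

The usual calculation allows 7.64‰ of Glx−Phe widening for every feeding step, and it probably underestimates streamside wolf spiders by about three quarters of a level because their own step appears much smaller. That flaw needs a spider in the chain leading to the sampled tissue. These larvae graze algae, so the usual calculation is right for them.

1. Subtract δ15N_Phe from δ15N_Glx for each sample, because this difference grows with each trophic transfer.
2. Estimate f, the share of dietary protein from algae rather than C3 plants. It should be near 1 here, and it matters because an error of 0.1 moves TP by about 0.15.
3. Calculate β_mix = 3.4f − 8.4(1 − f), which accounts for the difference already present in the producers.
4. Leave that baseline as calculated even if larvae score above 2, since forcing them to 2 would erase any omnivory or microbial steps.
5. Calculate TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64, since every step here is an ordinary one, and enter it with its propagated uncertainty.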